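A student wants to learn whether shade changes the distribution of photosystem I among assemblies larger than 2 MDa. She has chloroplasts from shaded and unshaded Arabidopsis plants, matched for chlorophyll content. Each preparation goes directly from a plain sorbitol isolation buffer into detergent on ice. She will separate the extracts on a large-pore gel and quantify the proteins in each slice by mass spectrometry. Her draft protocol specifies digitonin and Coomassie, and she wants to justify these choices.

An assembly contributes to its slice only if it leaves the membrane and then stays whole. For a given detection efficiency, we can therefore write:

Signal ∝ abundance × fraction extracted × fraction remaining intact.

Harsher detergents tend to raise the first fraction and lower the second, so the best detergent maximizes their product.

If chloroplasts are cross-linked with DSBU beforehand, the fraction extracted by digitonin becomes small, while covalent bonds protect linked assemblies from dissociation. The product then favors 1% SDS, followed by a gel run with SDS in place of Coomassie.

These chloroplasts, however, pass directly from isolation buffer into detergent. No cross-linker has made them hard to extract, and their assemblies depend on noncovalent contacts. SDS would drive the intact fraction toward zero, whereas digitonin keeps both fractions useful.

The draft protocol is therefore right. She should solubilize both samples at the same ratio of digitonin to chlorophyll, clear them, add Coomassie and run the usual blue native gel. She can then compare the share of photosystem I signal above 2 MDa across biological replicates.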